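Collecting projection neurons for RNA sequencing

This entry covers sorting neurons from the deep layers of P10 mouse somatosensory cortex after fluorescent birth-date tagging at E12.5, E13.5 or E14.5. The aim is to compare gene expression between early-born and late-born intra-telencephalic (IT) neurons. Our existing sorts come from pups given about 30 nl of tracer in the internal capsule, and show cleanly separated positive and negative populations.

1. Do not collect the capsule-negative gate as IT. A small injection labels mostly E13.5 neurons and misses the non-callosal E12.5 cohort. Your "earliest IT" library could contain another cell type and wrongly suggest that IT neurons arise first.
2. Trace from the corpus callosum at P5. Many IT neurons have an axon there only temporarily, and waiting until maturity loses about two thirds of layer 6 labeling.
3. Saturate the tract itself, since cortical deposits reach only some axons. Use 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread 460 nl per site over depths of 1.05–1.35 mm, no faster than 9 nl per second.
4. Inspect a slice of the opposite hemisphere before dissociating it. Most upper-layer and layer 5A neurons should fluoresce, or filling was inadequate.
5. Collect excitatory cells carrying both the birth tag and callosal tracer as IT. Keep negatives separate and examine markers such as TLE4, because the completeness of deep-layer labeling is less certain than its specificity.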